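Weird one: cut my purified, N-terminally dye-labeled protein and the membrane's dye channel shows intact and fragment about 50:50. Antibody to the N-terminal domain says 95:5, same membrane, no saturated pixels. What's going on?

Trust the dye for now, since each labeled molecule carries one whatever its length. The likely causes, in order, are:

1. The antibody binds the fragment poorly. The cut may damage its epitope, but even with the epitope intact on a denaturing blot, signal per molecule can differ greatly, for reasons that aren't clear. Quantify by dye, or change antibodies and check the new one against the dye.
2. If you imaged the dye before probing, the fragment may have washed off since. Rescan, and if it has faded, use 0.2 µm PVDF and dry it before blocking.
3. Labeled protein is cut faster than unlabeled, which matters if labeling is sparse. Check by Coomassie, dividing each band's intensity by its calculated mass, and use that for overall cleavage.

To settle it, blot equimolar uncut and fully cut protein, scanning the gel before transfer. Equal dye on the probed membrane with unequal antibody signal confirms antibody bias. Report the in-gel ratio, which avoids transfer losses.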